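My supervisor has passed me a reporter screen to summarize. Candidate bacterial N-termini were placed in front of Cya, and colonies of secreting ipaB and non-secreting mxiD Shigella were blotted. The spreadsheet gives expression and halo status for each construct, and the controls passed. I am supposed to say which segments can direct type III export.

I can convert an ipaB-only halo straight into a yes. I cannot convert an absent halo into a no, because expressed, exported fusions often look blank on plates. Every remaining row therefore needs a liquid assay.

That means splitting exponential cultures of both strains, concentrating the supernatants about 25-fold relative to the pellets, and blotting both for Cya. For each construct, I must see cAMP receptor protein retained, excluding lysis, and IpaD released by ipaB, confirming export works.

Then I need proportions, since sheer abundance can put a trace outside. I will calculate (S/c)/(S/c + P), taking S and P from unsaturated supernatant and pellet bands and c from their supernatant-to-pellet culture-volume ratio. Known positive and negative fusions will provide my comparison, as there is no validated threshold.

Clear export by ipaB alone earns a yes. No export of an expressed fusion, or a trace of a very abundant one, earns a no. Expression failures, control failures and mxiD release remain open. My summary will identify the assay behind each answer.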